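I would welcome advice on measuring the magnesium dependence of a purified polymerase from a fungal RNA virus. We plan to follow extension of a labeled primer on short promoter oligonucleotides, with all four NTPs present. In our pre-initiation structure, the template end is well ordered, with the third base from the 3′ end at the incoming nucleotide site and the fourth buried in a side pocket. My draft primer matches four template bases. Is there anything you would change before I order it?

The buried fourth base matters most, because your primer needs it for pairing. End the primer opposite base 3, in the incoming nucleotide site, even though four matches look more stable. An overshooting primer may extend weakly in a partial mix, then fail when the NTP matching base 3 arrives, probably through competition. No unprimed RNA need appear. I am extrapolating from one other polymerase, so compare three and four matches. Omit that NTP first, if the template still allows extension, then restore it, then supply all four. Reject any primer whose band disappears.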